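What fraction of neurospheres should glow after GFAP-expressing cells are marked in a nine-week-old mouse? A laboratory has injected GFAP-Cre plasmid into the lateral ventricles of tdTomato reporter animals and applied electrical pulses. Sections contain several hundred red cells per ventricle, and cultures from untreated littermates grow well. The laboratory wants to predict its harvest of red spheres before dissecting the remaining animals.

Most people would first multiply total spheres by the fraction of cells transfected. However, red spheres = labeled cells plated × their own probability of founding a sphere. Electroporation samples mainly the ependymal layer, where that probability is approximately zero. These cells manage a few neurons in vivo and only fleeting 5-10-cell clusters in vitro. The product thus stays near zero despite the GFAP promoter, even after eight weeks.

To raise it, label the founders by giving tamoxifen to GFAP-CreERT2 reporters, which also marks deeper astrocytes. Evidence is limited, so verify with about three mice per method, passaging full-sized positives.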